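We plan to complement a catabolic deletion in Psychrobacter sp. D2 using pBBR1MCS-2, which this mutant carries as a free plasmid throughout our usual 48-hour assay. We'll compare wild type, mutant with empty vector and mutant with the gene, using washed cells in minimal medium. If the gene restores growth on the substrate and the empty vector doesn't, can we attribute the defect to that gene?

Nutrient carryover is the common objection, but your cells are washed and the empty-vector control would share any residue.

Relying on a general-purpose plasmid outside its familiar hosts can go wrong when the cell can't copy it. That probably explains why pBBR1MCS-2 fails in some Psychrobacter strains, where adding a native replicon can help. Outcomes differ among laboratories, so in a new strain you would begin by checking an empty native shuttle.

Your mutant, though, already maintains this vector for the whole assay, and D2 is a strain in which it is known to support complementation. There is no reason to replace it.

Run the three groups with independent cultures as planned. Rescue by the gene alone would support the conclusion that its loss caused the growth defect.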